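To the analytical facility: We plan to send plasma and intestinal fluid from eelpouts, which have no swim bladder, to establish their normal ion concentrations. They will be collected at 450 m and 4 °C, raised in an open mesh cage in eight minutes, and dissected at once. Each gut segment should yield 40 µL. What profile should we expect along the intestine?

Reply: Your cage exposes the animals to rushing water before anyone samples them. A compartment that opens to the outside may take in its surroundings in transit, and the assay then measures a mixture.

In fish angled at similar speeds, seawater apparently enters the intestine even without a swim bladder. Caged eelpouts may differ, but I would suspect high sodium, chloride and osmolality at the front, with diluted magnesium. The decline in salt further back could easily be misread as absorption.

Please send two sets. Dissect some fish on deck and label them capture-affected. Keep most in aerated seawater at 4 °C, sampling from about nine days onward until values stabilise, with no feeding or handling in the final four days. An anterior excess over plasma near 100 mOsm/kg, confined to the deck set, would point to intrusion. Use the recovered set for your normal concentrations.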